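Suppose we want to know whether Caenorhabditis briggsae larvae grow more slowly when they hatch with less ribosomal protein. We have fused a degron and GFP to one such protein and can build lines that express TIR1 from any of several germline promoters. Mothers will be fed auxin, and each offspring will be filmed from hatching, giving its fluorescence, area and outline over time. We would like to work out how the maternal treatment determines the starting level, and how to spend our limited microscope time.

In a simple model, a fraction f of the hatchling's normal protein is exposed to TIR1 and not replaced afterward. Auxin at dose A removes a share d(A) of that fraction. The level relative to untreated controls is then

R = 1 − f × d(A).

Since d cannot exceed 1, R cannot fall below 1 − f. Dose controls d, but the promoter's place and time of activity constrain f. If f is near zero, every dose fails, so choose the promoter first.

In C. elegans, gld-1p can fail even at 1 mM, whereas sun-1p, active in germline and early embryo, gives roughly a tenth less protein. Replacement is an unproven explanation, and the evidence covers one protein, so test candidates in C. briggsae.

Start with a sun-1 promoter and 250 µM for 24 hours from L4. Measure R as background-subtracted fluorescence per area at hatching, divided by the same-strain control value. If R stays near 1 at high doses, switch promoters. Otherwise, titrate toward 0.85-0.90.

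Because larvae make new protein, the deficit fades. Fit d(ln V)/dt, where V is volume, over roughly 2.5-6 hours after hatching.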